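A quick reader of a viability-dye test could call resistant E. coli susceptible to ampicillin. The dye should enter only dead cells, but with an enhancer present, drug-exposed survivors can look dead too, possibly through wall stress. Only controls that also receive the drug expose the error.

In general, a treatment can alter the reporting step itself.

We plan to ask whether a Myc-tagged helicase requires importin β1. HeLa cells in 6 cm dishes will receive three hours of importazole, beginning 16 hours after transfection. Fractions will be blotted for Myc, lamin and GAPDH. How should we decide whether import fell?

Here too, drugged cells perform a step that the readout takes for granted, inviting a false positive.

- Ampicillin corresponds to importazole.
- Keeping dye out corresponds to keeping helicase levels up.
- Apparent killing corresponds to an overstated import block.

Importazole can lower transiently expressed protein within three hours, so the cytosolic band may weaken even when import is blocked. Give drug and vehicle to a non-nuclear Myc construct with the same promoter. Results vary among laboratories and proteins, so check both constructs in whole lysate.

With N as nuclear Myc/lamin and C as cytosolic Myc/GAPDH, calculate R = (N_drug/N_vehicle)/(C_drug/C_vehicle). Conclude that import fell only if R is below one across at least three experiments and the control lacks a similar nuclear loss.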